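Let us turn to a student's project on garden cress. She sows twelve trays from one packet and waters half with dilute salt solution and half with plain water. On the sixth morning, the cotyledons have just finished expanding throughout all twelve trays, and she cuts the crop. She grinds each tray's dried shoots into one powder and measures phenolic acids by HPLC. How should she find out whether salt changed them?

Check first when the sprouts became ready, because that decides what belongs in one sample. Had some taken a week longer, they could have differed from the early ones more than salted cress differs from unsalted, and responded differently too. She would then have needed separate early and late samples, with cohort as a factor.

Her cress, however, developed together under both treatments, so there are no cohorts to separate. Her powders are sound. She should compare the six salted trays with the six controls, using a t-test for each compound and adjusting for multiple testing.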